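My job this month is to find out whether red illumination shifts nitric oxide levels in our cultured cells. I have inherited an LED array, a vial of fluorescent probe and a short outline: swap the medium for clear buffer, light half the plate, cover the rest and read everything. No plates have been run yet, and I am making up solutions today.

"Clear buffer" leaves the cells' fuel unspecified, and that could decide my answer. Pyruvate favors a modest rise, no substrate can erase it, and succinate can push the signal below sham. So I'll make DPBS with 8 mM sodium pyruvate my standard and allow no casual swaps.

Support for this is limited to one retinal line, so my first plate will compare pyruvate, bare DPBS and any alternative fuel, each with covered shams. I'll record raw fluorescence and 100 × (exposed − sham)/sham per buffer before predicting a direction.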